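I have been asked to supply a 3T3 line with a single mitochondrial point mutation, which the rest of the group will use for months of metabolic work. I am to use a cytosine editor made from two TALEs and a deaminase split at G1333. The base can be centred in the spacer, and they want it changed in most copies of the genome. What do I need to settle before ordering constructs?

I need the cytosine's strand first, since G1333-C edits better from the TALE binding the opposite one. Our usual strong plasmids would leave mutations all over the mitochondrial genome, spoiling the metabolic comparisons. T2A linkage plus a 3′K19 hammerhead ribozyme after the stop codon brings those to background, though I will get only a third to a half as much target editing. Four weeks or more of stable expression should recover it, but some editors fall short. I will order that construct, with G1333-C opposite, and release the line once whole mitochondrial sequencing shows high editing and no troubling individual sites.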